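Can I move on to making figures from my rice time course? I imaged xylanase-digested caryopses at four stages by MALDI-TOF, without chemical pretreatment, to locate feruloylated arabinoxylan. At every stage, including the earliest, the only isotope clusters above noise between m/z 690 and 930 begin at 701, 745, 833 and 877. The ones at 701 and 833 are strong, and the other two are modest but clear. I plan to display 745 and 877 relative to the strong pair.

Reading 745 and 877 directly is standard practice, and it fails when abundant acetylated oligomers at 743 and 875 lay their M+2 isotopes over them, as happens in young wheat. Acetylxylan esterase is the cure in that case. Your clusters, however, begin at 745 and 877, and no stage shows a 42 Da ladder above 701 or 833. Those isotopes cannot appear without their much larger parents, so you need no esterase. Make the figures as planned, labeling the ratios as relative measures of feruloylation.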